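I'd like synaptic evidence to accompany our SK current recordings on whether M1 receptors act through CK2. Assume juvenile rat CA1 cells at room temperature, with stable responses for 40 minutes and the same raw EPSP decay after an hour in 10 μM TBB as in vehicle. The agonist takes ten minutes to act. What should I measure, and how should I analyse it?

Any synaptic readout reflects several conductances, so an inhibitor could shift it independently of the pathway you're testing. CK2 inhibitors can slow EPSP decay even with SK blocked. Normalization then hides an already prolonged EPSP, and TBB appears to stop an agonist that still suppresses SK current.

That artefact requires a shifted starting point. Experience varies among labs, which makes raw baseline decay the thing to check, and under your conditions it is unchanged. The agonist has equal room to act in both groups.

Use ordinary EPSP decay, then. Fit time constants before and after agonist, divide by each cell's baseline, and compare TBB with vehicle. Present this as supporting evidence, with your apamin-sensitive current recordings as the primary test of CK2 dependence.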